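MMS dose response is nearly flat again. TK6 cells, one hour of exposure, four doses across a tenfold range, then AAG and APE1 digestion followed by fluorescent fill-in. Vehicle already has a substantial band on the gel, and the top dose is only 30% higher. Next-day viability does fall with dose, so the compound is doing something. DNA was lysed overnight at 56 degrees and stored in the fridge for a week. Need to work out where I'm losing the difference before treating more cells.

My main suspect is the overnight lysis at 56 degrees. MMS mostly makes 7-methylguanine and 3-methyladenine, which depurinate with heat, and a week in the fridge adds further loss. APE1 should still detect intact abasic sites, but some will become breaks or poorly labelled ends, while heat also raises the vehicle background.

- I'll fix extraction first, using proteinase K for about an hour at 37 degrees, dissolving in TE at pH 8, and assaying that day or freezing aliquots at minus 80.
- Background could also come from handling nicks or AAG acting on normal bases. I'll split existing vehicle and top-dose DNA into no enzyme, APE1 only, and AAG plus APE1. High signal without either suggests breaks, a jump with APE1 means abasic sites, and a large AAG-dependent vehicle signal calls for titrating AAG down.
- Some near-infrared dUTP stocks contain fluorescent impurities that run with genomic DNA and shrink fold changes. This dye may be fine, so I'll include a no-DNA reaction. If it gives a band, I'll pass all reactions through P30 gel-filtration spin columns before loading.
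- The readout could be plateauing. I'll check for saturated pixels and confirm that halving the DNA halves the signal. If it doesn't and the blank is clean, I'll reduce the input.

Before repeating the series, I'll treat one vehicle and one top-dose culture, harvest immediately on ice to limit repair, and split each between the two lysis methods, normalising label to total DNA. If gentle extraction still gives no separation, purified DNA treated directly with MMS will show whether the enzymes are working.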